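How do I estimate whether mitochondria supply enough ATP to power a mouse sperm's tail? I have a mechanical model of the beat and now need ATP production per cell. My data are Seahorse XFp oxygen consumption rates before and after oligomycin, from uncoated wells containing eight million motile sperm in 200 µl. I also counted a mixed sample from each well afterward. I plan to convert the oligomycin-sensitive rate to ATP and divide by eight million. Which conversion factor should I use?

Use roughly five ATP per O₂, but fix your denominator first, or you will understate supply about 100-fold. Only sperm within the instrument's 2 µl chamber contribute, which means around 80,000 of yours.

Using your final counts, ATP production per sperm ≈ 5 × oligomycin-sensitive oxygen consumption / (sperm per µl × 2 µl).

Eight million is a suitable load for unattached sperm, since mixing reoxygenates the suspension between measurements. Confirm that recovery in your raw traces, and check for settling, which would exaggerate the ATP available to each tail.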